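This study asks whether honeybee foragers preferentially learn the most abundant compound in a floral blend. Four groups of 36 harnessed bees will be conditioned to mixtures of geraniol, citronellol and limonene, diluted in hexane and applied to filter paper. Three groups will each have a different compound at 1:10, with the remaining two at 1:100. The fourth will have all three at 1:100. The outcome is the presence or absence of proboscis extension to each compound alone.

An extension is recorded when memory and stimulus strength together suffice to trigger the reflex. At training concentrations, weak memories may suffice too, concealing any preference. The primary endpoint will therefore be the response to each compound at 1:1000, one tenth of the lowest training concentration.

**Validation.** Because evidence for this level covers few odorants, a pilot will confirm that responses neither all match the blend nor all collapse after unequal-ratio training. Independent bees must learn and discriminate each compound at that level.

**Data included.** Unrewarded tests will ascend through 1:1000, 1:100 and 1:10, with compounds randomised within levels and briefly rewarded blend trials interleaved. Bees that stop responding to the blend will be excluded and counted.

**Statistics.** Within each group, Cochran's Q will precede nine compound-versus-blend McNemar tests at 0.0056. All proportions will be tabulated, since nonsignificance does not demonstrate equality.

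**Interpretation.** The hypothesis predicts an advantage at 1:1000 that follows the dominant compound and disappears after equal-ratio training. Comparisons across dilutions will remain descriptive, because later tests follow additional training.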